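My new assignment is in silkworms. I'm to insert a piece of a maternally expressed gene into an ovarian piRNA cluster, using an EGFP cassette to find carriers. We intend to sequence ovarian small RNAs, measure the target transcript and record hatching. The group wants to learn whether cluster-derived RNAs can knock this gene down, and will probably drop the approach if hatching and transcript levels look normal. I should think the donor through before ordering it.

Above all, I must put loxP sites around EGFP so that I can take it out before anyone judges a negative. My reason comes from Drosophila, where a Responder insert in 38C1 weakens SD-Mad drive only after its 3xP3-DsRed marker is removed. The marked flies overexpress the small RNAs too, so a good silkworm library wouldn't reassure me. Carryover to a moth cluster and another cassette is unproven, but excision is the sensible first move, and comparing both versions will tell me whether it matters here.

So I need a Cre source, plus primers to show that EGFP has left and the gene fragment has stayed. I'll rear two or three independent excision families in one strain, next to marked carriers and Cre-exposed parental animals, in case the breeding changes hatching. An unmarked empty insertion will cover damage to the cluster's own output.

If the excised families also look normal, I'll report no knockdown of this target at this dose. I'm ordering the removable version and booking rearing space for the extra generations.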